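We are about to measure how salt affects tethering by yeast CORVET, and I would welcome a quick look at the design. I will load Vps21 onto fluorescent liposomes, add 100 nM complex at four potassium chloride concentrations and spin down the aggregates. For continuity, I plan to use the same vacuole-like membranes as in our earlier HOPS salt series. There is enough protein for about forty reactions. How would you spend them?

The membranes inherited from HOPS stand out, because they probably contain just 1–2 mol% PI3P. CORVET requires roughly 10, so you could have little signal for salt to change.

Remake them with long-chain PI3P at 10 mol% and PC reduced to 37.6. Retain PE at 18, PS at 4.4 and PA at 2, all dilinoleoyl like the PC, plus soy PI at 18, ergosterol at 8, and diacylglycerol and fluorescent PE at 1 apiece. Enriching PC/PE alone is insufficient. This guidance rests on sparse data, so spend your first reactions confirming Rab-dependent tethering in your usual buffer.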